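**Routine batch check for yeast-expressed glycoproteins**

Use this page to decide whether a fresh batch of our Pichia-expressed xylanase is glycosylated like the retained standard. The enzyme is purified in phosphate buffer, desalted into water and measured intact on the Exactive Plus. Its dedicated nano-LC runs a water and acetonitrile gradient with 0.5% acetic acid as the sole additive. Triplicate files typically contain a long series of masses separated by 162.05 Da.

A report covering only the tallest peak would miss a shift toward longer mannose chains, so evaluate the whole series.

1. Read the solvent record, because additives affect which peaks are believable. Trifluoroacetic acid produces satellites at multiples of 113.993 Da that can outlast full in-source activation and call for All Ion Fragmentation at the lowest setting. With acetic acid as the only additive, they do not arise here, and the existing files are suitable.
2. Deconvolute the entire elution peak with the same parameters for batch and standard. Glycoforms can elute at slightly different times, so a narrow window biases the profile.
3. Treat each 162.05 Da increment as one more hexose. Mannose is the likely sugar in this host, although mass alone cannot prove it.
4. Retain species that exceed the lab's intensity cutoff in every replicate, which keeps noise out of the list.
5. Express each as a percentage of the summed signal, and pass the batch if its profile falls within the standard's established range.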